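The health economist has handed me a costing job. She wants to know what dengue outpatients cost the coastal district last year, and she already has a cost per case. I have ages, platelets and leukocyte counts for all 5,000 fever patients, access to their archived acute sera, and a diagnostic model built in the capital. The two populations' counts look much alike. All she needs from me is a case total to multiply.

Any percentage error in my total becomes the same percentage error in her bill, so I need real diagnoses. Running expectation-maximisation on the scores is tempting, but slightly lower platelets among coastal non-dengue patients could masquerade as many extra cases. Averaging scores would partly reproduce the capital's prevalence.

I will have 400 sera tested, drawn randomly across the year without looking at scores, for a margin near five percentage points. The cost is then the confirmed fraction × 5,000 × cost per case, with the confidence limits carried through.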